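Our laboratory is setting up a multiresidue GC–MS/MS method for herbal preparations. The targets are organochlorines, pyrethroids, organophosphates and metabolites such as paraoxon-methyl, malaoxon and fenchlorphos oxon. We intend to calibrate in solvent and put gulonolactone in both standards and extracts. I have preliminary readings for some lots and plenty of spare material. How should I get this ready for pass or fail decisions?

Your main risk is a false pass. Paraoxon-methyl and fenchlorphos oxon can read around half their actual level with this calibration, although matrix is normally expected to enhance oxons. Gulonolactone and matrix together may be responsible, even while the protectant improves profenofos, deltamethrin and others. Retention times, ion ratios and precision can all look normal. Proceed as follows.

1. Check cleanup in real matrix, starting with C18 and then aminopropyl eluted with ethyl acetate. PSA can give poor recovery of these two oxons and profenofos, and bare silica can retain polar metabolites.
2. Make solvent standards, post-cleanup spikes and pre-extraction spikes at equivalent concentrations bracketing each limit. Run each in triplicate, both with and without gulonolactone. This pairing reveals whether the protectant helps or harms.
3. Subtract unspiked responses and call the results A, B and C, respectively. Calculate matrix effect as B/A − 1, preparation recovery as C/B, and apparent recovery as R = C/A. Change the calibration or protectant if B/A is low, and the preparation if C/B is low.
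4. Accept each analyte only with R of 70–120% and RSD of 20% or less under final conditions. Any protectant change means revalidating them all.
5. Move failures to a protectant-free injection, matrix-matched calibration or standard addition, and confirm the fix with an independent spike at the limit.
6. Until then, list those analytes as not quantifiable, using measured/R only as an estimate. Without your own recoveries, provisionally double the two suspect oxons, and hold and requantify lots reading above roughly half the limit.

The doubling rests on little evidence, so let your spikes replace it. Never extend it to malaoxon or other oxons, or to results already compensated by matrix matching, standard addition or a labelled analogue.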